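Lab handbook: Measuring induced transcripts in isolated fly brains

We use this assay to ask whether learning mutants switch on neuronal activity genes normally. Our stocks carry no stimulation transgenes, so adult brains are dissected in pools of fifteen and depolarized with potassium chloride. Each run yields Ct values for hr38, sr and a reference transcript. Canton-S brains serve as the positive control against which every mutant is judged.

1. Make saline with 85–90 mM KCl, removing as much NaCl, in moles, as you add KCl to preserve osmolarity.
2. **Incubate continuously for 90 minutes, then lyse immediately.** KCl induces these genes more slowly than optogenetic or thermogenetic stimulation. Borrowing their 60-minute harvest leaves hr38 only two- to threefold elevated, making deficits hard to detect.
3. Include 90-minute saline and freshly dissected controls to separate depolarization from incubation stress.
4. When establishing the assay, also sample at 60 and 120 minutes, because timing evidence is thin and the peak may come later.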